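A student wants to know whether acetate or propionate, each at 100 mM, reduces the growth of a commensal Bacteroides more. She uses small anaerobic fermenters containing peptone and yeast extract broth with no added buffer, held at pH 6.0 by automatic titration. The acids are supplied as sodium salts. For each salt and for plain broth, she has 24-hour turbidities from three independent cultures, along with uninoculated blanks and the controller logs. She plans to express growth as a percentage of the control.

The turbidity reached with an organic acid can depend on how much buffer accompanies it, even when that buffer alone leaves growth untouched.

**Question 1. When does that make a percentage of control misleading, and does it here?**

It can mislead when acids are compared only in strong buffer, such as 100 mM phosphate near pH 6. The combination may inhibit far more than the acid alone, and an acid-free control cannot reveal this. Each acid then needs testing without buffer and at several buffer levels. Her fermenters, however, hold pH by titration and contain no added buffer. There is none to exaggerate the acids' effects, so her plan is right and she needs no buffer series.

**Question 2. How should she carry out the comparison?**

First, she confirms from the logs that the vessels stayed at the set point. Second, she subtracts the matching blank from every reading and corrects for any dilution. Third, she calculates relative growth for each independent culture:

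Relative growth (%) = 100 × corrected turbidity with acid ÷ corrected turbidity without acid.

Percent inhibition is 100 minus this value. Fourth, she runs a one-way analysis of variance on the corrected turbidities, adding starter culture as a block if each starter supplied all three treatments. Finally, she uses Tukey's comparisons to compare the salts with each other and with the control, reporting individual values and confidence intervals.

**Question 3. What may she conclude?**

If one salt gives clearly lower turbidity, it is the stronger inhibitor of this strain at 100 mM and pH 6.0, in this broth at 24 hours. If the interval for the difference includes zero, her data do not establish an order. As usual, the result describes each salt's overall effect without identifying a mechanism, and she can report it as it stands.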